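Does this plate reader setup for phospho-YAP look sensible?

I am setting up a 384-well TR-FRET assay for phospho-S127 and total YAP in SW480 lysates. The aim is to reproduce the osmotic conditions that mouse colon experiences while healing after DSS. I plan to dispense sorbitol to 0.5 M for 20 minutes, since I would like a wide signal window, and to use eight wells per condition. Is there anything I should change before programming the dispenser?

Your 0.5 M is about five times the osmotic rise in healing colon, which corresponds to 0.1 M sorbitol. That matters because YAP's response reverses with intensity. From 0.2 M upward phosphorylation increases, whereas 0.1 M lowers it through OXSR1, apparently without NLK, and induces target genes. Your wide window would measure the wrong response.

Dispense to 0.1 M for 20 minutes and look for a lower phospho-to-total ratio. Support is limited and labs disagree, so first run columns at 0, 0.05, 0.1, 0.2 and 0.4 M.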